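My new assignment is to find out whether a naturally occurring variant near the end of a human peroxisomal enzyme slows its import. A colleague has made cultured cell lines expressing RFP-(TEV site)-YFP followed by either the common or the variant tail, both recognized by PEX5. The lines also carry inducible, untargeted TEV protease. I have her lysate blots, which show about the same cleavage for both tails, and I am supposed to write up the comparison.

Above all, I must measure where the freed RFP sits. Red cytosol means that cutting came first, and red peroxisomes mean that import did. Human peroxisomes also accept folded complexes, so the protease may slip in on the reporter and cleave it afterwards. Her lysates could then look the same despite a severalfold, even tenfold, difference.

I will match reporter levels, titrate protease across about two orders of magnitude plus zero, and take confocal images. YFP should always be in dots, as should RFP when protease is absent. At a common protease level with both red pools detectable, YFP outlines will give me B, the mean RFP inside over the mean RFP outside, each minus background. Then f = Bv/(Bv + 1 − v) estimates the portion that arrived intact. I need to estimate v, the organelles' share of cell volume, in these lines.

The support for this comes from budding yeast, and even there protease entry is only inferred. I will check whether our images separate tails that the blots do not. Until then, I cannot write that the variant has no effect.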